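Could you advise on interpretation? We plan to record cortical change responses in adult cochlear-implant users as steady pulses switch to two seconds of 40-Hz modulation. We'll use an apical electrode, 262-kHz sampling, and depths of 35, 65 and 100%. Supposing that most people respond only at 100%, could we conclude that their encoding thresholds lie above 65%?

You would be inferring that a process is absent because one of its signs is. That undercounts whenever the process can run without the sign. A coral exposed to solvent, for example, can keep its colour while ejecting its digestive filaments, by an unknown mechanism, so scoring bleaching alone misses the stress.

Your flat traces could be that healthy-looking coral. The change response usually disappears below full depth even where modulation is encoded, and we don't know why. Your conclusion would understate sensitivity, and curve fitting wouldn't repair it.

Test the 40-Hz steady-state response in those same two-second stretches. Use the mastoid opposite the implant and interpolate over each pulse before filtering. Residual artifact can still test significant, so first confirm in each person that phase lag across 34, 37, 40 and 43 Hz gives a 30–50 ms latency. A response at 35% then puts the threshold at or below that depth, while an absent one leaves the question open.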